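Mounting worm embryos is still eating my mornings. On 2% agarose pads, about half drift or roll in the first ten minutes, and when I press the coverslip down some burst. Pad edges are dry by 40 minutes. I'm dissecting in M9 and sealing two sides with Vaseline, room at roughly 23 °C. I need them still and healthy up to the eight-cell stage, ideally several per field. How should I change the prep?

Replace the pad with bead spacers, which hold embryos gently without pressing. Dissect in egg buffer, then transfer them in 3 to 4 µl containing 20 µm polystyrene beads onto a coverslip coated with poly-L-lysine. Group them with an eyelash before they stick, lower a second coverslip, and seal all four sides with VALAP or Vaseline. Your open sides are probably driving both drying and drift.

Keep clusters to five or so, and clear away carcasses and bacteria, which consume oxygen. Choose embryos at pronuclear migration or later, since younger eggshells are fragile. Your 23 °C is fine.

If you prefer pads, use fresh 3 to 4% agarose, wick off excess liquid and seal completely. Leave the first mount overnight to check that they hatch.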